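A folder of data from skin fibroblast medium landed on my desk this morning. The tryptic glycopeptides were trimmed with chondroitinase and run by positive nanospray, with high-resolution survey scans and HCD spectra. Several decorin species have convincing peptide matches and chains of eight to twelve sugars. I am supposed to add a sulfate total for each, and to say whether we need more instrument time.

I can probably finish with these files. Sulfate's fragility suggests a negative-mode rerun, but extensive loss happens during HCD, while gentle ionization appears to lose little. I will count from each neutral monoisotopic precursor mass M, corrected for adducts and other modifications: sulfates = (M − peptide − 993.2809 − 379.1115k)/79.9568, with k disaccharides beyond the hexasaccharide.

Since the evidence covers only one setup, I will overlay precursor traces one sulfate apart. Separate peaks support real glycoforms. Extensive exact tracking would make me soften the source and call these counts minimums.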